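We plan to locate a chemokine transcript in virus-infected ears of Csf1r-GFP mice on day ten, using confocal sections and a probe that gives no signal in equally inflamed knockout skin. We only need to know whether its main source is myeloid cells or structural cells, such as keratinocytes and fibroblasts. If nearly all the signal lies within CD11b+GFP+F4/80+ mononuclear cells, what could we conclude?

Most people would first question probe specificity, but your knockout tissue answers that.

I paused over identifying a source by its markers, because populations that share markers get credit for each other's products. That may well happen here. Ly6G+ cells, probably unrelated to the monocyte infiltrate in origin, accumulate after it and can appear mononuclear while expressing GFP, F4/80 and CD68. A claim about macrophages would therefore need Ly6G/Ly6C staining.

For that confusion to change your answer, though, the two populations would have to fall on opposite sides of your question. Both are myeloid, and neither is a keratinocyte or fibroblast, so any mixture gives the same verdict. Use the panel as planned. With that result, you could conclude that myeloid cells are the main site of the transcript on day ten.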